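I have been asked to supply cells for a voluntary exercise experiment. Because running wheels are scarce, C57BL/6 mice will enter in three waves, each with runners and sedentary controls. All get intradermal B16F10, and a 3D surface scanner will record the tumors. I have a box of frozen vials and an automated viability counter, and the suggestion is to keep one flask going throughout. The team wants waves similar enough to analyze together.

I should thaw separately for each wave, always split before 80% confluence, and release only cells that pellet gray or white. A single flask kept ticking over could easily get crowded between waves. Its cells would turn dark and dendritic and make weaker tumors, yet my counter would still approve them. The scanner would then record a difference between waves that I had created.

Each vial will get the same history, with an initial split at 50–60% and three to five passages in total. I'll photograph every pellet against white card. Black means that I go back to the freezer, even at 99% viability, so the calendar needs some slack.

Pale batches must still be at least 95% viable and go from ice to mouse within an hour. In each wave, I expect over 90% of controls to exceed 2 mm on day 4.

Support for judging by shade is narrow, and media and sublines affect pigment. I'll keep a sparse reference dish and match my photographs to the scans.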